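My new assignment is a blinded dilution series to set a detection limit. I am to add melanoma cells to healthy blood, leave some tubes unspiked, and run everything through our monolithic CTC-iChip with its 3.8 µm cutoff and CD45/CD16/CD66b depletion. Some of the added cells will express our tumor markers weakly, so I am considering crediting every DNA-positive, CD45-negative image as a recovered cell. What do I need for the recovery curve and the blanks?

The blanks show me what is wrong with that rule. Healthy blood on this chip leaves a nucleated background that is about half bare nuclei, its largest class. They stain for DNA and lack CD45, so I would be recovering "tumor cells" from tubes that never received any. The lowest spikes would be inflated most in proportion.

I need a separate bin for those nuclei in every tube. I will concentrate each product 50-fold to about 100 µL, stain, and go straight to imaging flow. Within DRAQ5-positive, tumor-marker-negative events, anything with concanavalin A but no CD45/CD16, glycophorin A or CD41 goes into that bin. CD45/CD16 alone gives me leukocytes, glycophorin A alone gives erythroblasts, and continuous CD41 alone with the right morphology gives megakaryocytes.

That should account for over 90% of the background. Being left over does not make an event a tumor cell, so I will list the remainder as unassigned. I will calculate recovery and the detection limit from intact, tumor-marker-positive cells, and report bare nuclei separately at every dilution, including zero.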